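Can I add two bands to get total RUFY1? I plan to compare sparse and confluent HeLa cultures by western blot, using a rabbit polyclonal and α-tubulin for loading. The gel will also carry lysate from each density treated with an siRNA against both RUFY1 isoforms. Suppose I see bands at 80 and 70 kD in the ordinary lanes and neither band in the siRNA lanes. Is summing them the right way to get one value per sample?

Yes, sum them. Adding RUFY1 bands goes wrong when one of them comes from something else. That happens with Santa Cruz sc-398740 in HeLa lysates, where the 70 kD band is non-specific and is still there after knockdown, so only the upper band is counted.

In the blot you describe, both bands disappear with RUFY1 siRNA, using your antibody in your cells at both densities. That identifies both as RUFY1 and leaves no surviving band to dilute the comparison. It also fits the biology, because HeLa cells do make a short isoform of about 70 kD, at a lower level than the 80 kD long isoform.

Measure each band, subtract local background, and calculate (80 kD signal + 70 kD signal) / α-tubulin signal for every sample. Then divide the confluent value by the sparse value within each replicate. Plot those ratios as the change in total RUFY1.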